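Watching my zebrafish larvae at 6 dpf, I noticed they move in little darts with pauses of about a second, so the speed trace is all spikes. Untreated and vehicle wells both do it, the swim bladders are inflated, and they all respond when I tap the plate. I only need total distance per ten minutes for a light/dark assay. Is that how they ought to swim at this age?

Yes, that's exactly how they should swim at 6 dpf. It's called beat-and-glide swimming, with bouts lasting a couple of hundred milliseconds and coming roughly once a second, so a spiky speed trace is expected. Inflated swim bladders and a good tap response are further signs of healthy larvae.

For total distance, just sum the movement over each ten minutes. Recording at 25 to 30 frames per second is enough. Avoid heavy smoothing, which shortens the darts, and set a small minimum movement threshold so that jitter during pauses doesn't accumulate. Around 0.1 to 0.2 mm is a common starting point, and you can check on a short clip that a resting larva scores zero while small darts still count.

Give the plate 20 to 30 minutes to acclimate at about 28 °C, then run three or four cycles of ten minutes light and ten minutes dark under constant infrared illumination. Spread treatments across the plate and test at the same time of day. You should see activity jump when the lights go off and fall in the light.

It's worth exporting one-minute bins and adding them up afterwards, because that lets you see the response to each transition at no extra effort.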